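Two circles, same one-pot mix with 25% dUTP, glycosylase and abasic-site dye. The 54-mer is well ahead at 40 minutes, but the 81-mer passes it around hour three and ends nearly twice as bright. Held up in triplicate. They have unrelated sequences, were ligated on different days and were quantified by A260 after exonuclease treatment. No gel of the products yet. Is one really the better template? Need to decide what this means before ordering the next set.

You can't call either better yet, because brightness here reflects labeling and preparation as well as synthesis.

- Compare adenine fractions first, since template A directs uracil incorporation. An A-rich 54-mer could brighten quickly but finish dimmer, possibly because crowded dyes quench. For runs lasting hours, 25% dUTP is probably too high, so try both circles at 0, 0.5, 1, 2, 10 and 25%, keeping dUTP plus dTTP constant. Rank them at your intended read time.
- Check both stocks on denaturing PAGE and match molarity. Equal mass gives 1.5 times as many 54-mers, and A260 also counts leftover digested nucleotides.
- Amplify both without UDG or dye, measuring DNA at 40 minutes, three hours and the endpoint by stain and gel. If the crossover disappears, the readout chemistry caused it. If it persists, try more dNTPs, since skewed composition can exhaust one early.

I'd hold the order for those runs, using circles ligated together. If you must order now, favor the 81-mer for endpoint brightness and the 54-mer for speed, though less dUTP could change that ranking.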